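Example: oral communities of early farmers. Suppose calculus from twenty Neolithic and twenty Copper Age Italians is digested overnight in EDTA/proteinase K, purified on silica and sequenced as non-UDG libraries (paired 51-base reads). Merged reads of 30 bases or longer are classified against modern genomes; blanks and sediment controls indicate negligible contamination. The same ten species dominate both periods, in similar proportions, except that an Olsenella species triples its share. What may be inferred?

Calculus traps plaque bacteria as it mineralises, and each species' share of classified reads approximates its share of the surviving DNA. Over time that DNA fragments, and some cytosines deaminate to uracil. Without UDG treatment these appear as C-to-T or G-to-A changes, concentrated in the last few bases of each molecule.

Could heavier damage in the Neolithic samples hide Olsenella reads and so create an apparent rise? For that to explain a tripling, Olsenella would have to lose roughly two thirds of its otherwise classifiable reads in the older group, over and above any loss among the other species. Yet a typical read carries no more than one or two damaged bases, usually leaving its interior intact for matching. Both groups are also thousands of years old, so only the difference in their damage counts, and losses shared across species largely cancel in proportions. Base composition and distance from modern references can make those losses somewhat uneven, but a bias that strong should also disturb the other nine species, which hold steady. Deamination is not a credible explanation for this change.

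The reasonable inference is that the dominant plaque community persisted from the Neolithic into the Copper Age while one Olsenella species became relatively more abundant. Its consistency across the twenty individuals per period determines the statistical confidence in that rise. The result describes relative abundance and does not itself identify a cause, such as diet.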